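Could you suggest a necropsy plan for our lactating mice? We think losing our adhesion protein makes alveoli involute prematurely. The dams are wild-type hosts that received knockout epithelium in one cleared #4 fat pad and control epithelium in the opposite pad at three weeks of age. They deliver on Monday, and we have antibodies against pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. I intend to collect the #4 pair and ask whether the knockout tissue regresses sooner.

Your knockout cells exist only in a transplanted #4 fat pad, so the #4 pair is the right sample. Thoracic #3 glands become essential when you are explaining poor pup growth in a dam affected throughout her body, because they can involute while #4 markers remain normal. Your hosts' thoracic glands are wild type and cannot show what the knockout epithelium does.

Go ahead with both grafts, and collect them within hours of delivery. Outgrowths in cleared pads normally have no connection to the teat, so even control grafts soon involute from milk stasis. Keep the interval after birth consistent among hosts.

Photograph and weigh each graft, confirm that it grew out, and process the two identically. Measure alveolar abundance and nuclei per area, then stain with your four antibodies. Analyze knockout against control as paired observations, with the host as the replicate.

Earlier involution would appear as alveolar loss with more pSTAT3, more cell death and less pSTAT5 than in the opposite graft. If knockout alveoli are sparse, examine late-pregnant hosts to see whether they ever formed properly.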